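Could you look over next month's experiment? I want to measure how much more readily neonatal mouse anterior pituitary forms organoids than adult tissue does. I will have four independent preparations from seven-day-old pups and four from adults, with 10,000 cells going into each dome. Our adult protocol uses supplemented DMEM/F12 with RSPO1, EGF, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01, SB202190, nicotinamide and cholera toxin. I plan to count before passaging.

Your recipe curbs neonatal organoid formation and would bias you toward finding no age effect. I would amend the plan as follows.

1. Make another medium, retaining only the supplemented base, RSPO1, EGF, SB202190 and cholera toxin at unchanged doses.
2. Run all eight preparations in both media on identical schedules.
3. Take your principal age comparison from the simpler medium, where pups may lead by tens of times.
4. Support for this recipe is still slim, so verify that the gap widens through neonatal gains while adult counts stay level.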